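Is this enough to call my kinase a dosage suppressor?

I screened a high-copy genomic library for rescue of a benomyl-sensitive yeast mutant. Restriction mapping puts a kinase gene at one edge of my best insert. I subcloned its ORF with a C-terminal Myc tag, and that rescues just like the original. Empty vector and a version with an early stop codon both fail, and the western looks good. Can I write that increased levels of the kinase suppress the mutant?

Not yet, because you may never have tested the normal kinase. If the insert ends before its stop codon, the library protein finishes with residues encoded by the vector. Your Myc protein has an artificial ending too. Both can rescue even when the wild type has no detectable effect. Your controls show that the protein is made and needed, but they say nothing about its ending.

1. Read the sequence across both insert–vector boundaries and look for the kinase's own start and stop. If the frame runs into the backbone, translate until it terminates and list what was removed and added. Even a couple of missing residues make it a mutant allele.

2. Amplify the whole gene from wild-type genomic DNA, including its promoter and 3′ UTR, and put it in the same vector with no tag. Your claim depends on this construct.

3. Spot it with the original, Myc and empty plasmids on shared benomyl plates, since the medium can affect suppression. If it rescues about as well, your sentence is supported.

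4. If it doesn't, keep the hit. Make a fresh copy of the precise library variant, plus a full-length kinase with an unrelated tail. Match their promoters and 3′ UTRs to the untagged clone.

5. If both work, the end must be altered, but no particular tail is required. If only the library variant works, separate its truncation from its extension. If the rebuilt variant fails, examine the remaining insert and any regulatory DNA it lacks.

6. Put a known kinase-dead substitution into a rescuing construct and the original plasmid. Losing rescue at unchanged protein levels shows that catalysis is also needed.

The evidence for this effect is limited, and its frequency and mechanism are unknown. Step 3 checks your own case. Meanwhile, write only that the Myc-tagged construct is sufficient.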